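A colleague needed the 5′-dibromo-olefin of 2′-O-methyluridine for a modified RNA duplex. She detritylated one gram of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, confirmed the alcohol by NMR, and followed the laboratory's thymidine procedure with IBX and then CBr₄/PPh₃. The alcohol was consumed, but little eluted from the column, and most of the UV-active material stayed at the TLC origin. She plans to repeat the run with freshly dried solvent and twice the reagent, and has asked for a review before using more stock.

Polar mixtures like this arise when 2′-O-methyluridine or 2′-fluorouridine goes through oxidation and olefination with its uracil unprotected. Thymidine tolerates that treatment, but these nucleosides are largely diverted to a product that further heating or stirring does not convert. One explanation is that their C3′-endo sugars hold the aldehyde close enough to react with the base. The mechanism is unproven, but adjusting dryness and equivalents is a poor use of her stock until N3 is blocked.

She should return to the tritylated compound, whose 5′-oxygen cannot be esterified, and take a small amount through these steps.

1. Put a benzoyl on N3 by stirring for 3–4 hours at room temperature in pyridine with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents). This is the change that matters.
2. Work up, then free the alcohol with triethylsilane (3 equivalents) and 3% trichloroacetic acid in dichloromethane for an hour. Follow with a bicarbonate wash and a column.
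3. Inspect the spectra before continuing. The imide proton must be missing, and a benzoyl carbonyl should appear at about 168–170 ppm.
4. Behind a shield, oxidize for two hours with IBX (2.5 equivalents) in acetonitrile, with the bath at 85 °C. Chill, filter off the solids and coevaporate with dry acetonitrile.
5. Drip the crude aldehyde into CBr₄ (2 equivalents) and PPh₃ (4 equivalents) that have spent 30 minutes together in dichloromethane at 0 °C. Give the mixture two hours at room temperature.
6. Perform an aqueous workup, remove phosphine oxide by precipitation in cold ether, and chromatograph with hexane and ethyl acetate.

She should look for a 1:2:1 mass cluster and a doublet around 6.25 ppm in CDCl₃, with a coupling near 9 Hz. About half of the benzoylated alcohol should reach product, or roughly a third of the tritylated stock. Should the origin spot dominate again, she should establish whether the benzoyl stayed on before changing any conditions.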